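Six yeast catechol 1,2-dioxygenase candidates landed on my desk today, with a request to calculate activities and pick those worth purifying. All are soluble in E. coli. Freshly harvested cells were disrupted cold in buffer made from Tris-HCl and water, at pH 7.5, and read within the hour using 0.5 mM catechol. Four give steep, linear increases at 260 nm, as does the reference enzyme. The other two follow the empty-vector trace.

A lysate rate reflects both the enzyme and everything it met on the way to the cuvette. That matters when extracts contain cOmplete EDTA-free or EDTA, or have been frozen or stored, since a working yeast dioxygenase can then look dead. These were fresh and made in Tris alone. I have no reason to repeat the lysis, and I can use the slopes as they stand.

I will subtract the empty-vector rate from each initial slope in absorbance per minute. Multiplying by assay volume and dividing by (16.8 × path length in cm × sample volume) gives U/mL. Dividing again by protein concentration in mg/mL gives U/mg, although expression differences will still influence that ranking.

The four active candidates count as functional and go forward to purification, followed by desalting and storage at 4°C. I will list the other two as having no detectable catechol activity in these preparations. They get the ordinary follow-up of iron loading, tag position and alternative substrates before anyone changes their annotations.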